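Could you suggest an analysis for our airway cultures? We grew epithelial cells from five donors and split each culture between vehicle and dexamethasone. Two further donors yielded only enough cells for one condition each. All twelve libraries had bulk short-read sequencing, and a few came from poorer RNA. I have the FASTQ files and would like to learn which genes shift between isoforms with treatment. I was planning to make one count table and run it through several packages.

Make two tables, because the packages need different inputs. Reads that fit several isoforms add variance to estimated counts, and dividing by each transcript's overdispersion restores roughly negative binomial behavior. That helps limma, edgeR and DEXSeq, but it puts more false discoveries near the top of satuRn's ranking.

For your main analysis I would use limma's diffSplice, which can follow a fit with donor blocks and quality weights.

1. Install at least limma 3.64 and edgeR 4.6, and run Salmon with Gibbs or bootstrap resampling.
2. Read the output with `catch <- catchSalmon(paths)`. Save the raw estimates, then create `catch$counts / catch$annotation$Overdispersion`.
3. Put the divided table in a DGEList with a GeneID column. Only now apply filterByExpr and normLibSizes. Looser filtering may add hits, but they are less dependable.
4. With treatment in the design matrix, call `fit <- voomLmFit(y, design, block=donor, sample.weights=TRUE)`. Without the need for random blocks or weights, I would choose glmQLFit, since limma's transcript tests can be slightly liberal.
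5. Call `diffSplice(fit, geneid="GeneID")` to compare each transcript's log-fold-change with those of the gene's other transcripts.
6. Use topSplice on the treatment coefficient. Take t-tests for transcripts, Simes P-values for genes with one standout isoform, and F-tests for genes where several move.

If you want second opinions, feed satuRn the raw table and expect few calls from its empirical P-values with so few donors. Feed DEXSeq the divided table and rely only on its gene-level tests. DRIMSeq gives too many false discoveries either way.

This advice rests on the diffSplice developers' simple two-group simulations, and other laboratories' experience is mixed, so it may not carry over to variable human donors. Plot biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should fall back onto the trend, and prior degrees of freedom should increase. Your t-test and F-test P-value histograms should also be level except near zero.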